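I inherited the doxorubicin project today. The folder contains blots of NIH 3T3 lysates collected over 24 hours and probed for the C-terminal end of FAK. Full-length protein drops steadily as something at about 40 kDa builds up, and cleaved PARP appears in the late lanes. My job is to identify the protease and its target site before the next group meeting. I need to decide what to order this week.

Before anything else, I need to see whether cells without full-length FAK still make the small band. If they do, it cannot have been cut from FAK, and I have no site to find.

The reason to doubt it is that this gene has an internal promoter. Genotoxic stress can switch it on to make FRNK, a protein of about 40 kDa that shares FAK's C terminus. If FAK were being degraded separately, I would get exactly these blots. Cleaved PARP only tells me that caspases were active at the time.

I'll therefore order guides against an upstream FAK exon, leaving the FRNK transcription unit intact. A deletion that removed both would tell me nothing. After verifying FAK loss, I'll treat edited and parental cells side by side.

While the clones grow, I'll try QVD-OPh, checking that PARP cleavage stops, and run RT-PCR for FRNK's unique noncoding first exon. Induction varies among lines, so cleavage remains possible. I'll start site mapping only if the band turns out to need FAK.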